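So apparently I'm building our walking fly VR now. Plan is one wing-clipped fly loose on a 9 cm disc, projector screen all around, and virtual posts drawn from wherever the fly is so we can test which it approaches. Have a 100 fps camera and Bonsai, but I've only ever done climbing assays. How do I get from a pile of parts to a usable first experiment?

Start by reproducing Buridan's paradigm, where a fly shuttles between two opposite dark stripes. Make them about 15 degrees wide and surround the disc with a water moat. Clip wings from flies aged three to five days under cold anesthesia, allowing a day or two for recovery.

Track from above using 850 nm lighting and an infrared pass filter, so the camera ignores the projection. In Bonsai, threshold, take the centroid and convert to millimeters.

Once flies shuttle, feed position into BonVision to draw the posts. You don't need heading. Calibrate the screen geometry and film the lag, aiming below 50 ms.

Run identical posts first to expose bias, then compare two widths in about 20 flies, randomizing locations and scoring first approach. If flies ignore projected stripes, try black paper ones to separate display problems from fly problems.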